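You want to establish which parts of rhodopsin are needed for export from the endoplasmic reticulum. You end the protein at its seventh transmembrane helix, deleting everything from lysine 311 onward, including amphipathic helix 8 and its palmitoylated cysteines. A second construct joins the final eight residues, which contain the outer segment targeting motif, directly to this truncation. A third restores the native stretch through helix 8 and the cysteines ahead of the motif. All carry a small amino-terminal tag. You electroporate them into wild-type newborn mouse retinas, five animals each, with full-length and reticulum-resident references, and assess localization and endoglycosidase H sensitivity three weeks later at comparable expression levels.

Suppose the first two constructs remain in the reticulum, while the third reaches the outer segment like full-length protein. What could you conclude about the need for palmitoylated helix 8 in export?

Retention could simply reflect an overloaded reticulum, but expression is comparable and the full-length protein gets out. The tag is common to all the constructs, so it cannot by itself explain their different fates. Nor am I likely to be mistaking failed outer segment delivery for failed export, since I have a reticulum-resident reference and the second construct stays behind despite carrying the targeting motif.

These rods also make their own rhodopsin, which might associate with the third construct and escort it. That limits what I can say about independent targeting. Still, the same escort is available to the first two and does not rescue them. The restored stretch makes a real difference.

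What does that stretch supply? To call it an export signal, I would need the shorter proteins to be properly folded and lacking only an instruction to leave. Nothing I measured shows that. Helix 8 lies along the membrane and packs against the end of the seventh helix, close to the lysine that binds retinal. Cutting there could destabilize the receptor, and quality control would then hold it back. Would that damage have to come from losing helix 8, though? The first residue I deleted is lysine 311, just beyond the cytoplasmic end of the seventh helix. By the positive-inside rule, basic residues in that position help seat a helix in the membrane. Both retained constructs lack this lysine, and the targeting motif brings no basic residue to replace it. The third construct restores it together with helix 8 and the cysteines. A faulty junction could therefore give my whole pattern, with a working motif attached to a protein that cannot leave.

I cannot conclude that helix 8 or its palmitates are required for export, or that the motif would be insufficient on a properly anchored helix. I will add lysine 311 alone to the truncation, with and without the motif, and include a neutral residue in its place to distinguish charge from spacing. Reasoning cannot tell me how much export one residue will restore, so I will score these against the same references. Even partial escape would show that palmitoylated helix 8 is not essential for leaving the reticulum, at least in rods that also make native rhodopsin.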